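A procedure aimed at a whole population usually misses some members, and these carry on functioning.

When mast cells are electroporated with a plasmid, some receive none. They still release their granules, so secretion measured from the whole well understates what the introduced gene does to the cells that have it.

When fluorescent human neural progenitors are grafted into mouse brain, some go dark as they become neurons. Recordings guided by fluorescence overlook them, possibly making the graft seem less connected than it is.

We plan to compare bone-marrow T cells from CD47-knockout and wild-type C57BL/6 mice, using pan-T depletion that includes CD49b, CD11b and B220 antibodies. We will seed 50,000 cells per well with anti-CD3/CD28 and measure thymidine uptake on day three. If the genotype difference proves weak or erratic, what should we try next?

A pooled signal follows a step of unverified reach, so anything missed is counted too.

| Case | Intended reach | Missed cells |
|---|---|---|
| Mast cells | Transfect all | Plasmid-free cells |
| Graft | Label all | Dark neurons |
| Marrow | Remove all non-T cells | Possibly immature NK cells |

Contaminants could lower uptake by displacing T cells or raise it by growing, hiding or mimicking a phenotype.

In spleen, immature NK cells escape because they lack CD49b, CD11b and B220. Knockouts have more, and theirs divide more in stimulated cultures. For marrow this is a suspicion, so test it by staining both genotypes for CD3, CD4, CD8 and NK1.1 after isolation and at harvest. Seed equal CD3+ numbers, and replace thymidine with dye dilution in NK1.1-negative CD4+ and CD8+ cells.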